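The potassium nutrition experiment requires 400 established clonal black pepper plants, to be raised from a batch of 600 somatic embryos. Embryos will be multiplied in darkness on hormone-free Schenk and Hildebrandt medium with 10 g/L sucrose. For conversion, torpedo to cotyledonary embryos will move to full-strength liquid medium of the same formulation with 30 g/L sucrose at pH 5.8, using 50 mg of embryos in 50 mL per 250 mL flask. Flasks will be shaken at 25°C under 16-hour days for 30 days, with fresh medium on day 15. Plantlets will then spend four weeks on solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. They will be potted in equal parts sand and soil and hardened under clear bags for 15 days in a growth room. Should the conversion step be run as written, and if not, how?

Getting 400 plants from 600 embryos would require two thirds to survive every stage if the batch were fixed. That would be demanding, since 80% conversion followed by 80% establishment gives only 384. Establishment on this route is likely to be worse than that. Nothing in the recipe looks unusual, but limited experimental evidence in pepper indicates that conversion in sucrose gives weakly rooted, rather glassy plantlets, about half of which die during hardening despite a spell on charcoal medium. I would risk falling well over a hundred plants short. Converting in glucose instead tends to give sturdy, branched taproots and very few losses in a growth room, for reasons that remain unsettled.

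The step should therefore change. I would keep 10 g/L sucrose for multiplication, then convert in full-strength, hormone-free liquid Schenk and Hildebrandt medium containing 30 g/L glucose and no sucrose, at pH 5.8. Each flask still receives 50 mg of embryos in 50 mL, shaken at 25°C under 16-hour days, with fresh medium on day 15. Cultivars may differ, so a preliminary run of three flasks per sugar, judged by established plants per starting embryo, would show whether this clone responds as expected.

On day 30, green plantlets with thick taproots can go straight into sand and soil under bags for 15 days, and only the weakly rooted ones need the solid medium.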